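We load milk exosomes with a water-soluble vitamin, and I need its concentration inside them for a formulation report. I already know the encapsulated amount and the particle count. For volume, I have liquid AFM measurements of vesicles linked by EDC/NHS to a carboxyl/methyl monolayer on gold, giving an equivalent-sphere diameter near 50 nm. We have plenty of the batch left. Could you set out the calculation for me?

AFM volumes describe only what attaches and survives. Your surface can give diameters about twofold low, possibly from rupture or selective capture, despite the sphere conversion. That would inflate your concentration roughly eightfold.

Measure again on poly-L-lysine/glutaraldehyde mica, which generally retains more and taller vesicles. Apply 0.01% polymer, 0.2% crosslinker and amine-free sample for 30 minutes apiece, rinsing with PBS. Evidence is sparse, so verify sizes by electron microscopy. Then calculate d = (D²H)^(1/3) from tip-corrected width D and height H, subtract two membrane thicknesses, and divide vitamin per particle by the mean of πd³/6.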